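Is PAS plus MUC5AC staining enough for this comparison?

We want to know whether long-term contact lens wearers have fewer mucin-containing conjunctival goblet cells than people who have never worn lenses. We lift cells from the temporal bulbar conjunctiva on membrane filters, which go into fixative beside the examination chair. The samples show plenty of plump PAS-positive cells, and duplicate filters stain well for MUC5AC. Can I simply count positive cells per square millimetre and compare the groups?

Yes, counting will do. These stains become misleading when conjunctival cells spend days in culture, where they can keep old mucin after MUC5AC transcription has faded. Your cells were fixed moments after leaving the eye, so the staining reflects what was on its surface.

Code the filters to hide the groups, choose several fields by a fixed rule, and divide the positive cells by the area covered with epithelium. Average the fields to get one density per person, then compare wearers with non-wearers and report the difference with its confidence interval.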